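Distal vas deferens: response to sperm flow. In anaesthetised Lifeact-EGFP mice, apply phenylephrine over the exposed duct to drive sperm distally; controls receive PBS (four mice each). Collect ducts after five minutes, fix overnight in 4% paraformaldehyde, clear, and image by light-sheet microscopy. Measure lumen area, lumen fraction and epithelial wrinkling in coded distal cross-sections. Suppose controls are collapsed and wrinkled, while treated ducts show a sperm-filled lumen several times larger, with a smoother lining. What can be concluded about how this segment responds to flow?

My first question is what else phenylephrine does, since it bathes the distal segment too. As an alpha-1 agonist, it contracts vas deferens smooth muscle, and circular contraction should narrow the lumen and deepen its folds. Longitudinal shortening could widen it, but at constant volume, tripling the area would require shrinking to a third of the length, which is implausible. Nor would direct drug action on the wall alone explain the sperm inside. Delivery from upstream accounts for the filling, enlargement and smoothing together.

Then I consider excision, fixation and clearing. Cut ends can leak, and processing can shrink tissue, perhaps more around an empty lumen than a packed one. But leakage would tend to reduce the difference, and modest shrinkage is unlikely to create a severalfold gap with unfolded epithelium. Lumen fraction also cancels uniform shrinkage, while PBS application and Lifeact-EGFP are shared by both groups.

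I would conclude that the distal segment is collapsed and folded at rest, and opens to accommodate sperm driven into it, with its lining unfolding as it does. These fixed images leave open whether that is passive distension or involves active relaxation, and how quickly it reverses.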